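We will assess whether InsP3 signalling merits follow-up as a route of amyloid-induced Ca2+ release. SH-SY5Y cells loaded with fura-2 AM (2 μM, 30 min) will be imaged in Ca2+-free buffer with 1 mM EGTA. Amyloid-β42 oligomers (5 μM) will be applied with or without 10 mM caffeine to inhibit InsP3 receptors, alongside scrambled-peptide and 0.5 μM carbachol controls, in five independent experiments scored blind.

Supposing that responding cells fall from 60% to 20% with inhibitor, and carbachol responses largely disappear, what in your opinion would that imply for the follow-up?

Let's follow the calcium from store to score. With EGTA outside, entry through amyloid pores contributes almost nothing, so a rise must come from inside, most likely the ER. That calcium binds fura-2 and is then taken back up or pumped out for good. Stores therefore run down slowly, although matched timing makes that loss similar in both arms.

Could caffeine remove the calcium before amyloid arrives? It opens ryanodine receptors, and an emptied store would silence both amyloid and carbachol, so our control cannot distinguish depletion from receptor block. But largely abolishing the carbachol response would take substantial emptying, and undifferentiated SH-SY5Y cells generally respond weakly to caffeine while responding strongly through InsP3. Depletion is therefore the less likely explanation, though it would matter more in differentiated cells. We can look for a transient as caffeine goes on.

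Next comes release itself. Caffeine also inhibits phosphodiesterases, so cAMP could rise and alter calcium handling. To mislead us, that would have to silence two thirds of the responders. Yet PKA tends to sensitize InsP3 receptors, and direct inhibition by 10 mM caffeine already explains the carbachol result, so cAMP is an unlikely main cause.

Finally, we turn each trace into a yes or no. Cells with smaller responses can slip below threshold, so a fall from 60% to 20% does not mean that InsP3 carries two thirds of the calcium. The remaining responders could reflect incomplete block or another release route.

Provided scrambled peptide stays quiet, we should go ahead, because the likeliest reading is that InsP3 signalling contributes substantially to amyloid-induced release. In the follow-up, we would confirm with ionomycin in calcium-free buffer that stores remain full after caffeine, then test receptor dependence by knockdown and InsP3 dependence by expressing InsP3 5-phosphatase.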